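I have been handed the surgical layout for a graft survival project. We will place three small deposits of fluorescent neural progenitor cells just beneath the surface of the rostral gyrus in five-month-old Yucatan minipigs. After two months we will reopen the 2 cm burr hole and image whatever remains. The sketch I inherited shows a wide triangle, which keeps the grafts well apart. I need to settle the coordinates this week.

These skulls will remodel while we wait, and I should expect bone over the triangle's lateral corner. I could easily score a living graft as dead. I'll instead line the deposits up front to back in the medial half, which tends to stay visible, leaving objective clearance and avoiding the sagittal sinus and its veins. I'll photograph the vessels too. If a graft seems absent, I'll trace them to the lateral rim and widen the hole before judging survival. The evidence is only qualitative, so I'll measure graft-to-rim distances both times.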